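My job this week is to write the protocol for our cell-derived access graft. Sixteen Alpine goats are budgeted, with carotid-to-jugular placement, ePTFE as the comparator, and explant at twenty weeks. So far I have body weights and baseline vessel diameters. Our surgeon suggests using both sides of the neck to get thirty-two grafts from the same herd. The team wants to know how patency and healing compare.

Pairing is tempting, but it puts a venous anastomosis on both jugulars, and those drain the head. ePTFE can provoke stenosis just as our graft can, so the control side is no reserve. If both narrow and collaterals fall short, I could lose goats to brain edema about a month in. Preserving one jugular is my main decision.

1. I'll specify one graft per goat, randomizing eight to each material, four left and four right. The opposite vein stays untouched unless we need a sham. I'll describe this as feasibility work and request more animals if a power calculation for patency requires them.

2. If the team cannot avoid bilateral placement, I'll require agreed neurological humane endpoints and a small lead group followed past four weeks. Enrollment becomes n/(1 − p). Using one third as a placeholder for the loss fraction p, finishing with sixteen takes twenty-four goats. I'll update p from our outcomes.

3. I'll book weekly ultrasound of the graft and both jugulars. Narrowing on both sides is first a threat to the brain, so it triggers prompt veterinary review and extra checks, whatever the flow or demeanor.

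4. I'll tell the barn staff that head swelling, dullness, head pressing, ataxia, blindness and seizures are emergencies. Nobody should wait for an occlusion.

5. I'll have the venous anastomosis and outflow vein sectioned before we call any failure thrombotic, since neointima alone can close a graft. Any early death also gets a brain examination.

6. I'll recalculate patency with every implant included, because omitting animals lost to stenosis hides failures.

I don't know how often this happens. The evidence is scant, not every lab sees it, and a single graft won't protect the grafted vein. I'll review our first goats' vein measurements at week six to see whether my reasoning holds here.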